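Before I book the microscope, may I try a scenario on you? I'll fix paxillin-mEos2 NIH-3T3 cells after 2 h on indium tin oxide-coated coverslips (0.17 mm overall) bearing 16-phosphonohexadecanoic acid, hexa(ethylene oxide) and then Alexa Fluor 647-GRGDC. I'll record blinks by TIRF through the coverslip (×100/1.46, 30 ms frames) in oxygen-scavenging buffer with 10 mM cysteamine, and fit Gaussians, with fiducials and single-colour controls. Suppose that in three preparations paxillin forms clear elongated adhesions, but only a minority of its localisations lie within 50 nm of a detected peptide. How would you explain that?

Your dye sits only a few nanometres above the indium tin oxide, so my first thought is lost photons. Could that spoil a 50 nm comparison? A thin coating transmits most visible light and quenches much less than gold, and Alexa Fluor 647 gives thousands of photons per blink in that buffer. Even halving those would only take precision from roughly 10 to 14 nm. Paxillin sits tens of nanometres higher, beyond appreciable quenching, and your fiducials handle drift and registration. So I wouldn't blame the coating.

I'd actually expect limited overlap. Paxillin doesn't bind RGD. It joins a network of adhesion proteins extending around and between engaged integrins, so relatively few anchors can support a continuous plaque. Also, as in any localisation experiment, some peptides will never be detected. For scale, randomly scattered peptides need roughly 90 detected molecules per square micrometre to put even half the surface within 50 nm of one.

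I'd read your result as ordinary adhesions spanning discrete ligand contacts, with no one-to-one pairing. Go ahead and book.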